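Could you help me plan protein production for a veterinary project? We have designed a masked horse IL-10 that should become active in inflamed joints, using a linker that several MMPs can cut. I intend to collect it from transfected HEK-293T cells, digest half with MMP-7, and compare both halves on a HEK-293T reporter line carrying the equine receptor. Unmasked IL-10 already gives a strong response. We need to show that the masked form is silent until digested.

Change both your producer and your reporter cells. HEK-293T expresses MMP-2, -11, -15, -16 and -17, which can switch on a construct like yours almost completely. Marimastat alone is unlikely to silence it. Results differ among labs, and direct support for the knockout approach is sparse, so begin with a check.

1. Make a length-matched version with a 3C protease linker. Activity from only the undigested MMP version suggests host cleavage. Activity from both means the mask needs work.
2. If the host is responsible, obtain cells lacking all five MMPs, or electroporate Cas9 with three guides per gene, sort single cells and sequence every target. Budget at least several weeks.
3. Confirm normal yields of unmasked IL-10, and rebuild the reporter in that background.
4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours, and collect at 48 hours.
5. Normalize to expression and compute leak as (undigested − mock)/(unmasked − mock). It should match the 3C version, while digestion should restore roughly full signaling.

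Meanwhile, you can titrate marimastat from transfection onward. Use the lowest nontoxic dose at which background plateaus, remove it just before a short digestion, and expect partial masking.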